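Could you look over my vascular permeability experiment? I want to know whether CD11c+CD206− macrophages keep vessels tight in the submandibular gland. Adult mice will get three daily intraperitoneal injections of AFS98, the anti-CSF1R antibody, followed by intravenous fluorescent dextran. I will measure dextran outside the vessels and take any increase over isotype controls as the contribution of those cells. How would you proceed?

You could blame CD206− cells for leakage caused by losing CD206+ macrophages as well. The former decline sharply, while the latter range from relatively spared to badly depleted, depending on the lab.

Allow for losing both, and first try your exact injections in three or four mice alongside equally many matched isotype controls. Get absolute subset counts by bead-based cytometry in one gland and IBA1/CD163 staining in the other, with CD163 representing CD206. Claim selective depletion only if both show that CD206− cells alone decline. Otherwise, report leakage as following combined depletion.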